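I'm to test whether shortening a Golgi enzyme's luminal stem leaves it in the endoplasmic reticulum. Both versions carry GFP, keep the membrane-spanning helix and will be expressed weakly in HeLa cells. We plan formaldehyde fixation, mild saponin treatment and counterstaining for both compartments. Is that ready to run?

I'd be inferring native location from processed material, and processing can preserve things unevenly. Resin embedding, for instance, can silence collagen's X-ray peaks in muscle while sparing filament peaks.

With proteins that cycle through the cytosol, fixation and detergent can disguise poor targeting, probably by draining the free pool, or can erase real binding. Reports vary, so those proteins need their organelle share checked live.

But that concern depends on protein that is soluble or readily leaves the membrane. Both of my constructs span the bilayer. Any enzyme that fails to reach the Golgi remains anchored in another membrane, where routine staining should reveal it. I'll fix the coverslips together, keep imaging settings identical, and score overlap with each marker as planned.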